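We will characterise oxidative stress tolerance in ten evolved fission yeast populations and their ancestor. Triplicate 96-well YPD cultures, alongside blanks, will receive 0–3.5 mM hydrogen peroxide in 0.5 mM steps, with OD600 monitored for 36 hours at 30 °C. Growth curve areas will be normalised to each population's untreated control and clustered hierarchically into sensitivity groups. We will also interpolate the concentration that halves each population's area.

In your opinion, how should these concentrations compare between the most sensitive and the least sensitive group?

Your clusters and half-area concentrations come from the same normalised curves, so their order is largely built in. Populations that lose growth at low doses will cluster as sensitive and have lower values. Curves would have to cross substantially to reverse that, which is unlikely between the extreme groups. The concentrations therefore describe the size of the separation, but do not independently validate the clustering.

That size depends partly on how peroxide acts. Cells consume it, and survivors often grow normally after a delay, so area over 36 hours largely reflects killing and extended lag. A denser inoculum clears peroxide faster, which normalising to an untreated control does not correct. Severalfold differences in starting density, or comparing stationary with exponential precultures, could rival the inherited differences. With matched precultures and freshly dosed medium, this should be a small effect.

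The dose range also limits what you can resolve. Fission yeast growth is typically inhibited from several tenths of a millimolar to a few millimolar in rich medium, so your series is sensible. Steps of 0.5 mM will separate groups a millimolar apart, though not close neighbours. Any population that retains more than half its area at the top dose should be reported as above 3.5 mM, and one already below half at the first dose as below 0.5 mM.

I would expect the most sensitive group to have clearly lower half-area concentrations, probably by about two- to threefold. As a rough estimate, that might be around 1 mM against 2 to 3 mM in the least sensitive group, although the actual ratio needs the measurement. Unless these populations were selected under oxidative stress, I would also expect the ancestor to lie towards the tolerant end, since adaptation for growth in rich medium often costs stress resistance.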